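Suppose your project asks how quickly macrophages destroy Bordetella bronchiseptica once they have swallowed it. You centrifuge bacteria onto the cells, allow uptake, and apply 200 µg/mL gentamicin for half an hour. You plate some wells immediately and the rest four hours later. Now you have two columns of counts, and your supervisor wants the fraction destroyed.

Divide those columns straight away and you may credit macrophages with killing bacteria they never swallowed. Your true baseline can be a mere hundredth of a percent of the inoculum, easily swamped by survivors outside.

Clearing those in half an hour can take 1 mg/mL. Treat that number as provisional. Expose whole inocula, without macrophages, to doses around it, rinse away the drug, and plate every drop. Take the lowest dose that reliably yields nothing. And leave cytotoxic strains unspun, or injured cells will admit gentamicin and mimic killing.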